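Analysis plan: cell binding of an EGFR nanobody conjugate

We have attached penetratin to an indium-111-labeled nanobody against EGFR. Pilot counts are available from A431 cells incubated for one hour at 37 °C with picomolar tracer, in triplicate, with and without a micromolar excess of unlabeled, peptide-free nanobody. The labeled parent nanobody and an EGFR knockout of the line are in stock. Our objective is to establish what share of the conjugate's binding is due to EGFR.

The primary endpoint will be the drop caused by blocker on A431 cells minus the drop it causes on knockout cells. Excess nanobody, even without peptide, can reduce a penetratin conjugate's binding to cells lacking the receptor. Total minus blocked binding would credit that loss to EGFR, so the pilot cannot supply even a minimum value.

1. We will run A431 and knockout cells, each with and without blocker, in one session. Cell amount, tracer concentration, blocker concentration, time and temperature will be matched.
2. The labeled parent will go through the same four conditions. It should block almost completely on A431 cells and barely bind the knockout. Passing this check will not exempt the conjugate from its own controls.
3. A cold acid wash will separate surface from internalized activity. Each will be expressed as a percentage of added activity per matched cell amount.
4. We will calculate specific binding as (total − blocked) on A431 minus (total − blocked) on knockout. For independent wells, its standard error is the square root of the sum of the four squared standard errors. Dividing the estimate by total A431 binding will give the specific fraction, with errors carried through.
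5. We will compare the two blocked values, taking agreement as support for the correction. A higher A431 residual would suggest incomplete competition or unequal backgrounds. In that event, we will titrate blocker on both lines and label the estimate approximate.

If blocker leaves knockout binding unchanged, ordinary subtraction will stand. If the knockout proves unusable, we will report only "blockable binding." Any further peptide or stereoisomer will receive the full set of controls.

This correction rests on limited evidence and has not been validated, so all four underlying means will appear beside the estimate.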